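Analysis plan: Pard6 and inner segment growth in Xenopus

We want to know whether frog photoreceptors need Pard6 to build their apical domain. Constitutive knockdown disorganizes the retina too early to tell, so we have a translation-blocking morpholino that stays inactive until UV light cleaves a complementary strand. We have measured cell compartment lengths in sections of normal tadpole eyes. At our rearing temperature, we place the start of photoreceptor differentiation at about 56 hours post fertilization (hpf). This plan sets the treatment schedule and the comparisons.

The provisional irradiation time is 34 hpf. Irradiating shortly before 56 hpf would bias the analysis toward no effect, because the morpholino must be released and bind its target, and the Pard6 already present must then decay. Together these steps can take nearly a day.

1. We will use uncaging time = event onset − lead time, starting with a lead of 22 hours: 56 − 22 = 34 hpf. The retina is still organizing then, but residual protein will probably support it for a while.

2. We will anneal morpholino and photocleavable sense strand at about 1:1. We will lengthen the exposure until blastula-stage irradiation reproduces the conventional knockdown.

3. We will pilot 28, 34, 40 and 46 hpf, and adopt the latest time that gives a robust phenotype with intact layers.

4. We will stain embryos from each group for Pard6 at 56 hpf. Normal morphology in a group that retains the protein will be classed as uninformative.

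5. Injected, unirradiated siblings will be kept until fixation to reveal any leakage of the cage over several days.

6. We will count differentiated photoreceptors before interpreting shape, since knockdown may also remove cells. Counts will accompany the apical fraction, defined as the distance from the outer limiting membrane to the inner segment tip divided by the distance from the outer plexiform layer to that tip.

7. If every effective time damages layering, we will seek a direct inhibitor to apply near onset. Inhibiting the partner kinase aPKC is an option, although that tests the complex rather than Pard6 itself.

The 22-hour lead is borrowed from limited experience with zebrafish polarity genes, and protein persistence is its likely but unproven explanation. Frog Pard6 may turn over differently, so our pilot and staining will decide the final schedule.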